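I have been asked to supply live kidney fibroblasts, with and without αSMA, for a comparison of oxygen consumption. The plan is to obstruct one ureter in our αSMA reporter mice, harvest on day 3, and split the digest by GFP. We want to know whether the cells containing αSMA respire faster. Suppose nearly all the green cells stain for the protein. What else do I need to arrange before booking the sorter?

That stain would tell me about the green tube alone, and my comparison depends just as much on the other one. In one αSMA-GFP line, four days after a heart infarction, most GFP-positive cells contain αSMA while about four in five αSMA-positive cells lack GFP. The two agree closely there by day 10. Kidney is a different organ, so I have to treat agreement as unknown on any day.

The respiration assay needs live cells, and staining αSMA requires fixation. I will therefore use a pilot sample to decide whether GFP can stand in for the protein.

First, I will digest obstructed kidneys on day 3, exactly as for the real experiment, and keep the suspension unsorted. Sorting out the green cells beforehand would discard the very cells I need to count.

Second, I will fix, permeabilise and co-stain for αSMA and a fibroblast marker, setting GFP background with uninjured fibroblasts. I need that marker because vascular mural cells also express αSMA, and missing those would not necessarily spoil a comparison between fibroblasts.

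Third, I will calculate two fractions within the fibroblast gate. Purity is the number of double-positive cells divided by all GFP-positive cells. Capture is that same number divided by all αSMA-positive cells. Capture is the one my original plan leaves out, and high purity gives me no reason to expect it to be high.

Fourth, I will choose the day. If either fraction is low, I will try a later harvest and repeat the count, telling my colleagues that this loses the earliest response.

I will book the sorter for a day when both are high. On that day I will digest, exclude dead cells with 7AAD, sort fibroblasts by GFP, and stain an aliquot of the negative fraction before handing it over as αSMA-negative.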